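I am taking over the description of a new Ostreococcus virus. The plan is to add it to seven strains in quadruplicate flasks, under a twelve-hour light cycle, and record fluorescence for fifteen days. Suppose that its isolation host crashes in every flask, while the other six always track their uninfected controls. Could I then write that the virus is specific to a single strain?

"Specific" would be a claim about everything the virus fails to do, resting on one experimental setting. Perfect agreement among repeats shows that an outcome is stable in that setting. It leaves open whether another setting would give a different, equally stable outcome.

My setting is the flask, and Ostreococcus host ranges tend to look narrower there than on plates. A virus that lyses just one strain in liquid can clear several in soft agarose. I don't know the cause, and neither does anyone else, so I can't reason out which of my six might be affected. I could be publishing a false specialist.

All I could write is "no lysis detected in liquid on six strains". To go further, I need all seven tested both ways at once, with the same lysate and starters. That means adding 0.15% agarose lawns, duplicate 3 µl spots and a reading on day seven, counting turbid clearing as its own category. Conflicts get repeated with diluted lysate to look for plaques. I'll state a range for each format and call reproducible differences assay-dependent.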